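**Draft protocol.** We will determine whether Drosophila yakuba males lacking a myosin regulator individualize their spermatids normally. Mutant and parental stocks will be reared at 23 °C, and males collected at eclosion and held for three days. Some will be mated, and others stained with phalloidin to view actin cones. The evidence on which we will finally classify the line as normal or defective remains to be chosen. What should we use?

**Comments.** So far, the draft observes work in progress, which can look healthy even when its last stage fails. After a drug pulse, for instance, more malaria parasites may display an early sexual marker with no gain in developing sexual forms, possibly through gene activation alone.

Cones are your early marker, and matings can succeed on the output of a subset of cysts. Both would bias you towards "normal". In D. melanogaster, limited evidence shows that fertility, coordinated cones and large bulges can mask failure in about half the cysts. Suspect that possibility in your species, and settle it as follows.

1. Cross-section testes from several males per stock for transmission electron microscopy, even if the staining looks perfect.
2. Select central cysts with dark major mitochondrial derivatives, confirming in controls that these criteria identify mature ones.
3. Score whether each axoneme and its mitochondrial derivatives have their own membrane.
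4. Score retained cytoplasm separately.
5. Classify the line as normal only if both defect fractions per male match controls within a prespecified margin.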